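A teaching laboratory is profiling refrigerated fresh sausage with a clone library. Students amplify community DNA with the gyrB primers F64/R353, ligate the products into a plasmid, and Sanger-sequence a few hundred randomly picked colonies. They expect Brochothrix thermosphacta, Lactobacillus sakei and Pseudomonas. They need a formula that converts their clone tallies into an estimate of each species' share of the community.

Each clone captures one PCR product, and in Firmicutes that product can be either gyrB or its paralogue parE, since the primers bind both. Let species i contribute N clones, of which a fraction f are parE. Its gyrB tally is then G = (1 − f)N, and its parE tally is P = fN.

If f were the same for every species, it would cancel from the proportions. However, it is about 0.8 for Brochothrix, 0.3 for L. sakei and zero for Pseudomonas. Equal contributions would therefore appear as 0.2 : 0.7 : 1 in a gyrB-only tally.

Adding the tallies removes f, because G + P = N. Students should identify every insert against references for both genes and calculate:

Share of species i = (Gᵢ + Pᵢ) / Σ(G + P).

Algebra cannot prove that N follows cell numbers. In practice it does so roughly, without the doubling one might expect, so the sum is not halved. That evidence is limited and Brochothrix can remain badly underrepresented, so the class should also clone a known mixture.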